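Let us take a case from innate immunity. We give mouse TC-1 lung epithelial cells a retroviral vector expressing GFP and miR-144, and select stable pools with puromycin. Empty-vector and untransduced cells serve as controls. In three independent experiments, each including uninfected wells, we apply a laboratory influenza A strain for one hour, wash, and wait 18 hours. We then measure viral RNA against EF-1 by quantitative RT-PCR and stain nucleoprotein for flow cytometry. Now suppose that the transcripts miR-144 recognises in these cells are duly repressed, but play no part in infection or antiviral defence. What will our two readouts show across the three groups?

We begin with what each readout measures. Viral RNA normalised to EF-1 reports how much viral material has accumulated across the culture, while nucleoprotein staining tells us what fraction of cells is infected and how much protein each contains. For miR-144 to shift either through its normal action, it must repress something that affects entry, replication or the cell's defences. By our supposition, none of its targets does so. The repression is real, but it has no route to the virus.

We might wonder whether an overexpressed microRNA could alter infection regardless of its sequence, by crowding endogenous microRNAs out of Exportin-5 or Argonaute. The empty vector makes no hairpin and would not reveal this. However, the competition would have to be severe enough to release endogenous targets, and those targets would then have to change influenza growth appreciably within 18 hours. Saturation is chiefly a hazard of very heavy loads, such as concentrated transfected mimics or strongly driven hairpins at high copy number. Our stable retroviral pools typically carry one or a few integrated copies per cell, and they have grown through selection, which disfavours cells with badly disrupted small-RNA processing. We have no reason to expect an effect of that size here.

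Pooling also averages out the effects of individual insertion sites, and comparing empty-vector with untransduced cells covers transduction, GFP and puromycin selection, none of which should matter much.

We therefore expect uninfected wells to give only background in both assays, and infected wells to give clear viral RNA signals and a nucleoprotein-positive population. Across the miR-144, empty-vector and untransduced groups, normalised viral RNA, the percentage of positive cells and their staining intensity will all be about the same, within the ordinary scatter of the three experiments.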